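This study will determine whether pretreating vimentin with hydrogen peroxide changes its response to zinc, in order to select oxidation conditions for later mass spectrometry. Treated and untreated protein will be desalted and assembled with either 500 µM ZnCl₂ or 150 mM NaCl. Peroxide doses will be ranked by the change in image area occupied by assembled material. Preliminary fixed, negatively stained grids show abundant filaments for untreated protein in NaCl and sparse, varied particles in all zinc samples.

Zinc samples will be ranked from unwashed slides, because grids can miss large zinc-induced bundles and thereby hide any effect of oxidation. We will mix 5 µL each of 10 µM vimentin and 1 mM ZnCl₂ directly on glass, cover, and incubate for 15 minutes without drying. Fibre coverage will be measured across wide differential interference contrast fields, relative to untreated protein, with protein content confirmed using FITC-labelled vimentin. Untreated protein in 2.5 mM zinc will be the positive control. NaCl filaments, which are below optical resolution, will be scored by TEM.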